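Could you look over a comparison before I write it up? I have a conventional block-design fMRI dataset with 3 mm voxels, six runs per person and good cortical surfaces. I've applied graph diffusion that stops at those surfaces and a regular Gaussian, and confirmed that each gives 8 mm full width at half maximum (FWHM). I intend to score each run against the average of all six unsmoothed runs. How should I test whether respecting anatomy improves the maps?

The customary test is to equalize FWHM and pick the higher score, but that leaves the amount of smoothing unequal. Your graph has lost connections, and at 3 mm the cortex is only about one voxel thick. Diffusion therefore averages fewer voxels, even at a confirmed width. It could win merely by leaving the data closer to their original state. Steps 3 and 4 below matter most.

1. Rebuild the reference from runs you are not scoring. Your present average shares noise with each test run, which probably rewards light smoothing.

2. Produce maps with no smoothing and with each method at 3, 6, 9 and 12 mm, keeping your 8 mm maps too.

3. Measure how much each setting averages. Send a few hundred unit-variance white noise volumes through each person's grid and graph, including any resampling. For each gray matter voxel, take the variance across outputs and compute N = 1/variance. If you have the weights and they sum to one, N = 1/Σw² gives the same answer.

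4. For every diffusion setting, find the narrower Gaussian with the same median N and apply it to the real runs. Compare residual variances, since spatial correlation in real noise makes this match approximate.

5. Plot Dice, correlation and absolute error against N. If diffusion leads at equal N, you have support for an anatomical benefit. If both follow one curve, averaging can account for the gap. If neither improves on no smoothing, say that one degraded agreement less.

6. Report between-run reliability and the fraction of active voxels in gray matter separately. Maps can become more repeatable without becoming more accurate.

The constraint may really help, probably most with small voxels. How much of its apparent advantage generally comes from weaker smoothing has not been measured, so let your own curves decide. Without these controls, describe any win as better agreement at equal FWHM, possibly reflecting weaker effective smoothing.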